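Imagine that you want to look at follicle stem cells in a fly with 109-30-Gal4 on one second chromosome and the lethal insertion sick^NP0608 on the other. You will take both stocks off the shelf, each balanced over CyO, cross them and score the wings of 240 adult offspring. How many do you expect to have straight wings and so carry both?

Many of you will say eighty. CyO homozygotes die, three classes remain, and one has straight wings. But the answer is few or none. Your Punnett square tells you which zygotes form, and you have assumed that this class grows up.

An enhancer-trap driver is a piece of DNA inserted somewhere, and its chromosome can behave as a mutant. This one is in *sickie*, or *sick*, and it fails to complement sick^NP0608. We have only a brief report of that, so I can't promise you will never see a survivor.

It is tempting to conclude that the driver damages *sick*. That is the simplest explanation, but it is unproven. A lethal shared elsewhere on the two chromosomes would give you the same vial of curly flies.

Would another allele or driver do this? You have to find out, in two steps.

First, identify the host gene and ask whether the other chromosome affects it. If the site is unknown, you can use splinkerette PCR. Cut genomic DNA with BstYI, ligate adaptors, amplify in two rounds and sequence. An independent Gal4 insertion in that gene with matching expression strengthens the assignment.

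Second, cross the balanced stocks on a small scale and count. If all is well, each adult has a two-thirds chance of being curly, so the chance that all n are curly is (2/3)^n. Count enough to make luck a poor explanation. If about a third are straight-winged, plan normally, but check their fertility and condition too. If clearly fewer are, and they are healthy, scale from that fraction. If none are, redesign.

For today's pair, plan on zero and take another route. To compare expression, cross each driver to a reporter separately. To study loss of function, use RNAi limited by temperature-sensitive Gal80 or to marked clones, keeping the same driver in your controls.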